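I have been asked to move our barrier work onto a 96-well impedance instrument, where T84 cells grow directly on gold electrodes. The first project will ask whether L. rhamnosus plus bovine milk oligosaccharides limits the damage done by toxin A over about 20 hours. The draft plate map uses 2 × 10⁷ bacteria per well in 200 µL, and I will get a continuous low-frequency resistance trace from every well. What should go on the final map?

That count per well works out to 10⁸ cfu/mL, and the bacteria will be there all night. In conventional transepithelial resistance assays on these cells, the pair protects most at a starting 10⁵ cfu/mL and not at all above 10⁷. Continuous recording will not make up for an ineffective dose. I don't know that the peak falls in the same place on electrodes, so I will use the spare wells to check.

Five columns will carry tenfold steps from 10⁴ to 10⁸ cfu/mL, with half the rows receiving oligosaccharides. All get antibiotic-free medium, direct contact with the cells, and 2 hours of pretreatment before toxin. Other columns will hold toxin alone, toxin with oligosaccharides, and toxin with 20% MRS broth as a positive reference.

I will compare the combination's challenged traces, each normalized to its baseline. A steady toxin-free trace does not demonstrate protection, and acidified medium does not rule it out. If a lighter inoculum beats the draft dose, I will repeat the run and, once it holds, put that density on the map.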